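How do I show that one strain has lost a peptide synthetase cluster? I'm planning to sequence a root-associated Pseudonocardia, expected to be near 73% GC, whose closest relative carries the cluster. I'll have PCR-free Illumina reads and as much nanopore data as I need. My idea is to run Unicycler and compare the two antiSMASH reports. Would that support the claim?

Long reads can contain whole gene clusters that never reach a hybrid assembly. Unicycler and hybrid SPAdes use them mainly to resolve a graph made from short reads, and above about 70% GC the result can fall more than a tenth short, even with deep PCR-free data. Cluster loss occurs in your genus with older nanopore reads. Labs do not all find the same thing, so test your strain as follows.

1. Aim for about 70× long-read coverage. The usual minimum is 40–50×, but high GC calls for more.
2. Filter out reads shorter than 500 bases or with mean quality under 9.
3. Assemble the remaining long reads by themselves with Canu. This is the key change to your plan.
4. Polish with Illumina reads in Pilon. This is important for older chemistry but gains little with R10.4 at roughly 40× or above. Regions without uniquely mapped short reads stay uncorrected, so a frameshift there may be a sequencing error.
5. Make your Unicycler assembly too, and annotate both. Long-read assemblies sometimes miss a small plasmid or a cluster call.
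6. Align the assemblies, discounting duplicated contig ends and contaminants. Pair up clusters by nucleotide sequence, as base errors can mask protein similarity.
7. If the hybrid is missing regions with continuous long-read coverage, use the Canu assembly together with any read-supported sequence that only the hybrid has. Otherwise, retain the hybrid.
8. Map the raw long reads to your relative's genome, because both assemblies could have missed the cluster. Coverage along its whole length indicates presence. Well-covered flanks with no cluster-specific coverage support absence, especially if single reads join the flanks.

An intact cluster in the hybrid is enough to settle presence. If it is missing and the other evidence is inconclusive, report "not detected in this assembly" with the method. If both assemblies and the raw reads point to absence, report it as absent.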